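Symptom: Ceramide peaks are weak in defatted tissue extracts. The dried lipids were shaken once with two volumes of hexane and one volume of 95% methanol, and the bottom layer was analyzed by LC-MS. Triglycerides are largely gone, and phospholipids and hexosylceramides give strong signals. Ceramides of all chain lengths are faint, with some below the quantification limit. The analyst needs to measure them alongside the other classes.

Most people first retune the ion source or add another hexane wash. Tuning cannot recover lipid left in the other layer, and another wash should remove still more. Check the methanol's water content instead.

Ceramides partition much as cholesterol does. Relative to anhydrous methanol, 5% water costs more than half their signal, whereas 2% costs roughly a quarter, with no evident chain-length pattern. Phospholipids and hexosylceramides stay in methanol either way, so their strong peaks give false reassurance. Omitting water allows fat to carry over, but about 2% clears most triglycerides and cholesteryl esters.

Repeat the preparation as follows.

1. Spike fresh tissue with class-matched standards, including deuterated ceramide, before extraction. These correct concentrations but do not restore sensitivity.
2. Prepare methanol with exactly 2% water by volume.
3. Combine 1 mL of it with 2 mL of hexane and the dried extract from about 3 mg of tissue.
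4. Give the tube three 30-second vortex mixes and a five-minute spin.
5. Save the top layer, and evaporate the bottom one under nitrogen at 30°C.
6. Redissolve the residue, diluting it less than the crude extract required.

The loss estimates have a narrow basis and are not absolute recoveries. Verify them for your tissue, especially a fatty one, by partitioning a pool in triplicate with 0%, 2% and 5% water. Measure each class in methanol (M) and hexane (H), correct for dilution and response, and calculate the retained share, f = M/(M + H). Check that standards and endogenous lipids divide alike. Adopt the lowest water content that removes sufficient triglyceride.

If peaks remain too small, back-extract the saved hexane with fresh methanol phase. The theoretical recovery after n equal extractions is 1 − (1 − f)^n. Measure fat carryover again afterward.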